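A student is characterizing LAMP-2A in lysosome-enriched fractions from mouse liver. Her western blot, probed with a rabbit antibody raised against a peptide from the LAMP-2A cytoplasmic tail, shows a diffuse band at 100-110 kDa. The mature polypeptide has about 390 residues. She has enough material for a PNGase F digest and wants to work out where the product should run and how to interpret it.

A western band's position reflects the whole molecule, but its visibility depends on the small region that the antibody binds. Predicting a digest therefore means asking whether that epitope survives, and then what mass remains.

PNGase F removes N-glycans and converts the asparagines that carried them to aspartates. Either change could disrupt an epitope. With the rat monoclonal GL2A7, the default expectation for digested mouse LAMP-2 is a blank lane, although results differ among labs and users should check it against a mock and an independent antibody.

This student's antibody binds the cytoplasmic tail. N-glycans are attached only on the luminal side of the membrane, so the enzyme leaves her epitope unchanged. She can make the usual prediction of a visible, smaller band.

Its size follows from the average mass of a residue:

Core mass ≈ 390 residues × 0.11 kDa per residue ≈ 43 kDa.

O-glycans remain and may add a little, so she should look at roughly 40-50 kDa. The original band is diffuse because individual molecules carry different glycans. Removing most of that variation should also sharpen it.

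She can proceed in five steps.

1. Denature the sample and divide it into two equal portions in the supplier's reaction buffer.
2. Add PNGase F to one and buffer to the other, then incubate them identically.
3. Run them side by side on a gel covering about 30-130 kDa, transfer, and probe with her tail antibody.
4. Probe the same reactions for LAMP-1 with C54H11, looking for a strong, shifted band as evidence of enzyme activity.
5. Compare the LAMP-2A product with the calculated mass. Intermediate bands would suggest incomplete digestion, while loss of the mock signal would suggest handling problems or proteolysis.

If the mock stays at 100-110 kDa and the digest sharpens near the estimate, she can attribute the shift to N-glycans on LAMP-2A.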